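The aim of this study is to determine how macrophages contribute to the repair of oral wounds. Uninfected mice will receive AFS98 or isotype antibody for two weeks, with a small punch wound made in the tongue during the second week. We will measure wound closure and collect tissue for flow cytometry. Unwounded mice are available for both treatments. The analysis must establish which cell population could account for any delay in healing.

We will measure depletion before assigning any effect to macrophages. In acutely infected tongue, about four days of CSF1R blockade strips out Langerin⁺ dendritic cells yet leaves Langerin⁻ macrophage-like cells near control levels. That evidence is limited and does not cover wounds or longer dosing, so neither macrophage loss nor survival can be assumed.

Trimmed, minced mucosa will be incubated with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes, then strained with no gradient. Langerin and CD11b will define four subsets of live CD45⁺CD11c⁺MHCII⁺ cells. CD64 will not determine lineage, because tongue Langerin⁺ dendritic cells also stain brightly. Ly6C and CCR2 will flag recruited monocytes that could disguise resident loss.

Bead-derived counts will be compared between treatments within the wounded and unwounded groups, and epithelial sheets will verify any Langerin⁺ loss. If only Langerin⁺ cells decline, they become the leading candidate. If both populations decline, this design cannot separate their contributions. Altered function in survivors, and macrophages outside the gate, remain possible explanations.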